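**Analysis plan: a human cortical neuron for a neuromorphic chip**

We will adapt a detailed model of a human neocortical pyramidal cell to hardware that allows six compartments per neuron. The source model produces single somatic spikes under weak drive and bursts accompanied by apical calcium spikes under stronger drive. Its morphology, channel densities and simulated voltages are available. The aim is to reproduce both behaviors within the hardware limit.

The reference bursts are produced by current passing between somatic and apical spike generators, so they depend on the cable separating the two. Standard branch merging shortens this cable. Correcting area leaves it short, and extra calcium conductance may not recover the calcium spikes.

We will therefore retain the soma, merge the dendrites into three cylinders in series, and join these to the soma through a long, thin compartment with active and passive dendritic properties. Dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities will be multiplied by the ratio of original to reduced dendritic area.

The main analysis will sweep the joining compartment's length at the source model's axial resistivity, recalculating that ratio each time. Absent bursts will prompt a search in both directions, because excessive length also removes them. We will accept a length only if somatic and dendritic voltages match under both weak and strong drive.

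This design has only qualitative support from a Purkinje model. We will check it on stimuli withheld from tuning, including synaptic input.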